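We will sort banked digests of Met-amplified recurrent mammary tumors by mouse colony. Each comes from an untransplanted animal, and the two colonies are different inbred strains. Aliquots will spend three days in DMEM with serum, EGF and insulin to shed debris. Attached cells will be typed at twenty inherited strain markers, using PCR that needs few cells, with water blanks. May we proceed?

Review. Contaminated reagents are the customary objection, but the blanks address that. I also considered the simplified culture, since losing a neighbor's signal can mask a cell's capabilities. Engineered mutant heart tissue can hide its irregular rhythm until attached nerves are stimulated.

Here, amplified cells lacking Met's ligand, HGF, may stall, appear drug-insensitive or be outgrown. Labs differ on this, so anyone measuring growth should check. To corrupt your result, however, it would have to change the markers being read. Tumor and stromal cells come from the same mouse and report the same strain, whether or not they divide. Proceed with the medium and genotyping as proposed.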